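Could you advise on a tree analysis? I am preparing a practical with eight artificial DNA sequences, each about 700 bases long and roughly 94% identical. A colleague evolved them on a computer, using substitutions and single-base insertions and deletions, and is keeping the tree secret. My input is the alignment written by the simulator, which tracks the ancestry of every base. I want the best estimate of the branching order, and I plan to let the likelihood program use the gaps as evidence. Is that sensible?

Your columns come straight from the simulator's record of ancestry, so every base in a column really is homologous. Go ahead with the indel model.

Trouble arises when a program such as ClustalW has to reconstruct those columns. It tends to squeeze unrelated bases together, and the model then explains them with events that never happened. Even at your level of identity, that can leave it slightly worse at finding the topology than treating gaps as missing. Your sequences never passed through that step. Your indels also involve one base each, which suits a model that reads columns independently.

Load the file exactly as supplied, without realigning it. Turn on indel modeling, estimate the insertion and deletion rates along with the substitution parameters, and search for the maximum-likelihood tree. Then bootstrap the columns to see how well each clade is supported. Ignoring the gaps here would discard valid evidence. Expect a better chance of recovering your colleague's tree, although no single dataset is guaranteed to give it.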